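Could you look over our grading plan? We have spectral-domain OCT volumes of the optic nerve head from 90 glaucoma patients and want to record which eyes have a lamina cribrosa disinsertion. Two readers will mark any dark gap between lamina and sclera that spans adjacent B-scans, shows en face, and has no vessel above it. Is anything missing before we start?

Intact tissue can meet all three criteria. Scleral birefringence alters the light's polarization, and conventional OCT detects only the component matching its reference beam.

Rescan flagged eyes with polarization-diversity detection, with reference powers balanced. From the two complex channels, form |E1 + E2|² and find your gap there first. Then view that slice as |E1|² + |E2|², which is polarization-independent. Filling in means artifact, while persistence without shadowing supports disinsertion.

If you cannot rescan, name your device and report each gap as a suspected defect, with birefringence artifact not excluded.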